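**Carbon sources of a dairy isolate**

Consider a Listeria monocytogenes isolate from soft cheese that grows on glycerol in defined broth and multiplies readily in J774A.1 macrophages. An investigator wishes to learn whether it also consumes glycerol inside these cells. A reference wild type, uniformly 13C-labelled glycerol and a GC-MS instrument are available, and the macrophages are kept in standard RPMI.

Success depends chiefly on removing glucose during labelling. Standard RPMI contains 11 mM, and as little as 2.5 mM can leave both host and bacterial amino acids unlabelled. A low-glucose compromise therefore gives healthy cultures and a misleading answer. Because prolonged withdrawal harms the macrophages, protect them by limiting its duration.

1. Expand the cells in ordinary medium.
2. At infection, wash and change to glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Omit glucose from subsequent changes, and treat the reference infection identically.
3. Harvest at about six hours, comparing viability and bacterial numbers with a glucose-fed infection.
4. Measure amino acids from host and bacterial protein separately, correcting for natural abundance.

Expect roughly a tenth of wild-type alanine carbon to be labelled, and much less in the host. An unlabelled isolate suggests a strain difference only when the host and reference are labelled.

The glucose effect is thinly documented and its threshold is unknown. An extra flask containing both tracer and glucose checks it locally.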